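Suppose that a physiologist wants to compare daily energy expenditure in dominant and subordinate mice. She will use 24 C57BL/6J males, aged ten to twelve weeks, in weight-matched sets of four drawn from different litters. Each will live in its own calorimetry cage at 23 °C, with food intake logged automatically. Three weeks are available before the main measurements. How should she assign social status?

Start by asking whether the property to be classified exists yet. Body mass belongs to an individual, but status arises between individuals, and these have never met. A rapid contest applied to such subjects gives an outcome every time without necessarily leaving a lasting relationship. The convenient choice here would be daily tube tests, yet isolated strangers can go on overturning one another's wins for a week, probably because the tube affords so little territorial interaction. Sorting on those wins would pull the two metabolic averages together and could hide a real difference.

She should therefore let the hierarchy form in the home cages and use the tube to read it. After five to seven days of single housing, each pair meets twice, once in each male's cage, for 30 to 60 minutes. The twelve encounters per set take about six days. For each, she calculates A/(A+B), where A and B are the opponents' times spent behaving defensively. Higher scores predict lower rank; attacks and weight are poor guides in matched sets.

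At least seven days of tube tournaments follow, with two round robins daily. As laboratories have obtained mixed results, she should compare her own reversal rates with coin flips, and assign status only where ranks persist through four round robins.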